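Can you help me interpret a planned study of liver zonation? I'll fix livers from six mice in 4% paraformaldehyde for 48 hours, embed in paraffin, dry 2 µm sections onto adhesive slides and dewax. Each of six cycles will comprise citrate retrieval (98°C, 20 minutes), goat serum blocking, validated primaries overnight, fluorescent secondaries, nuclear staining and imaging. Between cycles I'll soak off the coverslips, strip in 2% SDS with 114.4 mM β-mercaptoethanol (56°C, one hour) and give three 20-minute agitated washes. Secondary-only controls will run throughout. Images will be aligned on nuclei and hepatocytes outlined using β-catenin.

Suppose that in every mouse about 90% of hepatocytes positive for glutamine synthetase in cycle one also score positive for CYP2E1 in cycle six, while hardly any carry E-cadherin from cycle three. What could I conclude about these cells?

Formaldehyde cross-links hold tissue proteins in place, while SDS and β-mercaptoethanol remove the antibodies bound to them. Thin, well-fixed liver sections dried onto adhesive slides generally tolerate several such cycles, especially when coverslips are soaked off. Could lifting or distortion nevertheless put markers on the wrong cells? Lost or folded patches would show up as missing or unalignable nuclei, and residual shifts of a micrometre or two are small beside a hepatocyte roughly 20 to 30 µm across. Local damage would cost you some cells, but would not create the same pattern in six mice. Your secondary-only controls also check for antibody carried between cycles.

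You could therefore conclude that these are pericentral hepatocytes, most of which co-express glutamine synthetase and CYP2E1 while having little or no detectable E-cadherin. That fits normal zonation, in which glutamine synthetase marks the innermost one to three cell layers around the central vein, within a broader CYP2E1 zone, and E-cadherin marks periportal hepatocytes.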